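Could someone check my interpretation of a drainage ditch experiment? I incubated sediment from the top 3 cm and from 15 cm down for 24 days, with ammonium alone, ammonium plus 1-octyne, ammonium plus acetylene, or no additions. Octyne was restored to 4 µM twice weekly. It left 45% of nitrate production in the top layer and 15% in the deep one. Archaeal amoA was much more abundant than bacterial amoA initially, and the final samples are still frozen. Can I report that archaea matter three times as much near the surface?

That claim could turn a difference in inhibitor performance into an ecological finding, while overstating archaea at both depths. Absent growth, and with archaea untouched, the fraction remaining is R = a + f(1 − a). Here a is their true share and f is the fraction of bacterial activity that survives. Values of f near 0.45 and 0.15 would explain your numbers with almost no archaeal activity, and both are plausible in redosed sediment. Abundance cannot settle it, since numerous archaea may oxidize little.

Thaw the final samples first, and count both amoA genes in every treatment. The key sign of incomplete inhibition is bacterial growth together with nitrate formation under octyne. This assumes the bacteria have no other energy source. Also see whether archaea grew equally under acetylene, which would suggest growth unrelated to nitrification. Keep using nitrate for rates, as sediment nitrogen release makes ammonium loss too small.

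If the bacteria grew, model the four treatments jointly, with a separate fit per depth. Each group oxidizes ammonia at r = f × vmax × B × C/(K + C) and changes as dB/dt = Y × r − k × B. B is cell density, taken as amoA copies for archaea and copies divided by three for bacteria. C is ammonium, vmax the top per-cell rate, K half-saturation, Y yield and k decay.

Hold f at one in inhibitor-free bottles and zero in acetylene, and let bacterial f vary under octyne. Nitrate accumulates at the combined rate. Include ammonium release, assimilation and non-nitrifying archaeal growth where necessary.

Fit by Bayesian methods with literature priors, taking logs of nitrate and gene counts and upweighting scarce observations. Calculate shares from the integrated control rates. Distrust them if either data type fits badly, and note which parameters never moved from their priors.

Sorption is a possible but untested cause of escape, so try several doses on spare sediment. Finally, ordinary primers miss comammox, so measure them separately or say that the bacterial share may contain them.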